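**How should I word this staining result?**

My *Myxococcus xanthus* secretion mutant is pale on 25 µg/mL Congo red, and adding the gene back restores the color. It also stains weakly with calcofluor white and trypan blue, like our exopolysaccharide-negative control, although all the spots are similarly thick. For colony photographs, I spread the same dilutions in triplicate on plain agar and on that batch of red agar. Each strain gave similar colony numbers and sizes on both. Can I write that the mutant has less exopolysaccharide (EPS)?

**Accepted answer**

Yes, that is the right reading.

The time to hesitate is when a mutant grows poorly on the indicator plate. Congo red can inhibit cells with a damaged envelope, so a sparse spot may pass for one lacking EPS. Adding the gene back would fix that too, which is why rescue alone does not settle the matter.

Your photography plates answer that concern. The same dilutions gave similar numbers and sizes of colonies on both media, so plating efficiency, meaning the viable count with dye divided by the count without it, is about one. There is no sign of inhibition at the concentration you used. Two other stains also agree, on spots that grew comparably.

Go ahead and show the parent, mutant, complemented strain and negative control side by side, using identical imaging settings within each stain. You could write, "The mutant showed reduced EPS by three plate stains despite comparable growth, and complementation restored Congo red binding." Avoid attaching a percentage to the reduction, since plate staining is qualitative.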